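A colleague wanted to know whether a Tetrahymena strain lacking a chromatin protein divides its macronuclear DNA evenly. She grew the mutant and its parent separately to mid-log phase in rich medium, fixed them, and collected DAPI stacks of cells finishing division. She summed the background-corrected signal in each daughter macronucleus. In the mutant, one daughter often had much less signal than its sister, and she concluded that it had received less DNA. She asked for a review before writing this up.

DAPI is a suitable label for this experiment, and her interpretation is reasonable.

The Tetrahymena case that calls for caution arises late in conjugation, when developing macronuclei form Pdd1p-positive heterochromatin bodies. Those bodies are faint with DAPI but intense with an anti-DNA antibody, and they probably concentrate DNA. Since the cause is unknown and other dyes might share it, they are assessed with the antibody, supported by in situ hybridization.

Her strains were growing separately in rich medium. They were dividing vegetatively, so they had neither developing macronuclei nor those bodies. She can complete the ordinary analysis as follows.

1. Confirm that both strains were fixed, stained and imaged alike, and that no nuclear pixels are saturated. Saturation would understate the larger share.
2. Keep cells whose daughter macronuclei have fully separated and lie entirely inside the stack. A clipped nucleus would appear to have lost DNA.
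3. Outline each daughter macronucleus through its full depth. Exclude micronuclei, and record any extruded chromatin separately.
4. Calculate each nuclear signal as summed intensity − (number of voxels × mean nearby cytoplasmic background). Total signal is appropriate because sisters can differ in volume.
5. For sister signals A and B, calculate asymmetry as |A − B| / (A + B). Zero means equal shares, and comparing within one cell cancels much of the variation in staining.
6. Compare the distributions for mutant and parent across independently grown cultures. Macronuclei divide amitotically, so some inequality is normal and the parent supplies the baseline.

If the mutant is consistently more asymmetric, she can report that it partitions macronuclear DNA less evenly. No additional DNA label is needed.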